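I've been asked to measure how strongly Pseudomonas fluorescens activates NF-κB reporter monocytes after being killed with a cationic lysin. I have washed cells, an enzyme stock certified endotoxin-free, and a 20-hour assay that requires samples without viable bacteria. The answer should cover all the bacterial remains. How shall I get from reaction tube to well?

The usual worry, endotoxin arriving with the enzyme, is covered by the certificate.

More troublesome is having to exclude one component while measuring all the rest. Anything bound up in the fraction I remove vanishes from the total. Precipitating serum protein with solvent, without acidifying first, can weaken metabolite signals, probably because bound metabolites leave with it.

If I strained out survivors, I might also strain out debris clumped by lysin and judge the remains too mild. A 0.22 µm filter can silence supernatant from lysin-killed P. aeruginosa, possibly in this way. For my species, that needs checking.

I'll therefore use unfiltered lysate and demonstrate sterility by plating 100 µL, with lysin neutralized, for two days at this organism's growth temperature. Any colonies mean stronger treatment or fewer cells. One portion will be filtered as a paired comparison, which should reveal any loss, and the resuspended, unfiltered portion will supply my answer.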